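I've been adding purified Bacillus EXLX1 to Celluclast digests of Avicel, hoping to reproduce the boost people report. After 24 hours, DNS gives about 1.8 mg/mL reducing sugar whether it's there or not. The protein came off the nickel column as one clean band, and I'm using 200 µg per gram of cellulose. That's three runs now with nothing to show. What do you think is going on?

My best bet is that your cellulase loading is hiding any effect. A boost is most likely at very low enzyme doses on filter paper, and even then can be small or absent, so your result is quite normal.

- Test the loading first. Try Celluclast at 0.05, 0.2 and 1 FPU per gram, sampling at 4, 24 and 48 hours. Use PAHBAH, since DNS will struggle at the low end.
- The substrate or dose may be unsuitable. Avicel has little fibre network to loosen, so use Whatman No. 1 discs, with EXLX1 at both 0.2 and 2 mg per gram.
- The protein could be pure but inactive. Desalt it, then check that it pellets with Avicel. Binding suggests it is folded, while weakening of wet paper strips is better evidence of activity.

Run triplicates at pH 5 and 37 to 40°C, with EXLX1 alone, Celluclast alone, and Celluclast plus a matching mass of BSA. That last control matters because even inert protein can boost dilute cellulase by reducing losses to surfaces. If nothing shows, repeat a low loading at pH 4, 6 and 7 with the same controls. An expansin's benefit can vanish at the partner enzyme's optimum pH, though this may not apply to cellulases.

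If EXLX1 beats BSA only at low loading, you have the boost you were after. If it weakens paper but never beats BSA at any pH, I'd accept that it doesn't help Celluclast and use weakening as your activity assay.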